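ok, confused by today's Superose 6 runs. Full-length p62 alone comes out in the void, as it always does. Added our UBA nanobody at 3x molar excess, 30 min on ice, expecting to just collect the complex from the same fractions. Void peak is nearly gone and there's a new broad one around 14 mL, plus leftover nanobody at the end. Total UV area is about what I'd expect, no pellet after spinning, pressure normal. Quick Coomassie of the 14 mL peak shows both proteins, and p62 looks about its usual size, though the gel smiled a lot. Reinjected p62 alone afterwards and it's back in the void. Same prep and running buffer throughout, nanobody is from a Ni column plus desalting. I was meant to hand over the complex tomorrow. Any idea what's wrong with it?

Probably nothing is wrong with the prep. It looks as though your nanobody binds p62 and breaks up its large assemblies. Both proteins coelute, the UV is accounted for, and p62 alone still runs in the void, which argues against precipitation or column trouble. On a 24 mL Superose 6, 14 mL corresponds to several hundred kDa for a globular protein, but p62's extended shape inflates its apparent size, so you can't read a subunit count from that.

There are three explanations worth separating:

1. The nanobody itself causes disassembly, which is the likeliest. Although p62 polymerises through PB1, a UBA binder can disrupt the oligomers with PB1 intact, and the lost assembly far outweighs the added nanobody mass. The mechanism is unclear, and not every UBA binder need do it.
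2. A protease came along with the nanobody. A nickel column and desalting can leave some behind, and a smiling gel could hide a clip that affects assembly. If so, polish the nanobody by gel filtration and repeat with protease inhibitors.
3. Something in the nanobody buffer is responsible, such as residual imidazole or nickel. This is less likely after desalting, and gel filtration would fix it too.

Today, rerun the gel slowly with untreated p62 next to the 14 mL fractions, including an aliquot of the mixture left at room temperature for an hour to exaggerate any proteolysis. Intact mass would settle it if you can get it. Then mix fresh p62 with the leftover nanobody peak from your run, which is already polished and in running buffer, and inject that. Intact p62 with the same shift makes real disassembly convincing. An irrelevant nanobody prepared the same way is a good additional control. If you have an assembly-defective PB1 mutant such as K7A/D69A, run that too. Disassembled complex should elute near it or slightly earlier, though that doesn't prove it is monomeric.

If it passes, pool the centre of the peak, keep it on ice, and hand it over as a nanobody complex of largely disassembled p62, with stoichiometry undetermined. Tell the recipient today, because if they need filaments, you will probably need less nanobody or a different binder, checked by gel filtration and negative stain whatever its epitope. Keep an aliquot for mass photometry or SEC-MALS, since a nanobody that disassembles p62 could be a useful reagent.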